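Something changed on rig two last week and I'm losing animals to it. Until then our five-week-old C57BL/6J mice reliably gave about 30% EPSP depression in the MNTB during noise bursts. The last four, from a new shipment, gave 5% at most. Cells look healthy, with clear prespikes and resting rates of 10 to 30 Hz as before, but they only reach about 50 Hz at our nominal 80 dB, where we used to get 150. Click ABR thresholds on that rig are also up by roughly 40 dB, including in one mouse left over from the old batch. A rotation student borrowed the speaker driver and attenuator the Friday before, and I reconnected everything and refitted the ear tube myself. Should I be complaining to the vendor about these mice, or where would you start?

Start with the sound path on rig two, and hold off on the vendor. The old-batch mouse shows the same threshold shift, so your nominal 80 dB is probably nearer 40. Going from rest to only 50 Hz would produce little depression in a healthy synapse.

My first suspect is the attenuator or driver, with an extra 40 dB left set, a changed gain switch, or a cable on the wrong channel. Next is an ear tube that is kinked, blocked or poorly seated. A damaged driver or speaker comes third.

You can separate these without an animal. Before touching any settings, put a calibrated microphone at the tube tip in a small coupler and compare tones with your last calibration. Then follow a sine wave through the chain with an oscilloscope, looking for an unexpected hundredfold voltage drop. An even loss across frequencies points to settings or cabling. If the voltage at the speaker is normal, clear or replace the tube, then try another speaker. Failing that, swap in components from a working rig one at a time.

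If the coupler level is right, check that the tip isn't pressing against the canal wall. Confirm normal ABRs before the next surgery, and only question the shipment if those mice also test poorly on a verified rig. Flag the four experiments as having unknown sound levels.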